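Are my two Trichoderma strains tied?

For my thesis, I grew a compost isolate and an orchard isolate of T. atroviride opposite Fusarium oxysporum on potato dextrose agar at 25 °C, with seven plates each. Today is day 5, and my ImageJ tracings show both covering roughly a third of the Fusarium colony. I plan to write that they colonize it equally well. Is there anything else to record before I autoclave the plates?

Best answer: Keep those plates, because so far you have only shown similar surface spread. One isolate could be growing more densely, or advancing along the agar under the Fusarium where your camera cannot see it.

Section one plate per isolate vertically through the contact zone and look. From the other six, take every bit of mycelium inside the Fusarium outline, top growth and bottom layer included. A plug or light scrape could miss the invasion.

Weigh, freeze and homogenize each harvest, and extract a known mass. Run absolute qPCR with Trichoderma-specific primers for a single-copy gene, confirming that pure Fusarium DNA stays negative. Read copies per reaction from a tenfold standard series, then multiply by the dilution factor, by elution volume over template volume, and by harvest mass over extracted mass.

Compare the two sets of six log10 totals. A mean difference of d is a 10^d-fold difference in DNA copies, which you should report with a confidence interval. Note any sporulation, since spores count too. The isolates may still prove similar, and more DNA alone would not establish better biocontrol.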